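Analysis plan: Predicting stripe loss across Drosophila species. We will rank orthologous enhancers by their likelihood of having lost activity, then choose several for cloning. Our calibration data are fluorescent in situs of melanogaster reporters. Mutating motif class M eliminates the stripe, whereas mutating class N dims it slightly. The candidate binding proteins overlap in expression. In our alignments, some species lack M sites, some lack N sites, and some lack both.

Ranking will wait for a melanogaster reporter lacking both classes. Simply summing activating sites would rank species lacking both as the least active. However, if M prevents repression through N, those species could retain the stripe, and those lacking only M would be the ones at risk. The single mutants fit either account.

We will stain all four genotypes in one batch and divide each stripe peak by a co-stained reference, since scaling to embryo maxima conceals changes in level. We will then compute D1 = N mutant − wild type and D2 = double mutant − M mutant.

If D1 is about zero or slightly negative and D2 is clearly positive, we will penalize M loss chiefly where N sites remain. If both are positive, N will enter as an ordinary repressor opposing M. Without rescue, M will provisionally count as activating, although it could oppose an untested repressor.

Evidence for such masking comes from reporters of one enhancer, and its frequency is unknown. We will therefore check our predictions by cloning orthologs from each site-loss category.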